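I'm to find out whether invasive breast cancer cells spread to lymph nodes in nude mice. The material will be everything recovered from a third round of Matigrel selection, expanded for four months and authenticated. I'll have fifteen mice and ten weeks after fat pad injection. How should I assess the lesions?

I'll be growing a population long after its selection has stopped. Any members lacking the trait can then gain ground, if they multiply better. Some root bacteria lose a marker plasmid once antibiotic is withdrawn, so the population harvested differs from the one inoculated.

My pool may include parental-like cells from the outset, and authentication won't distinguish them. If the mouse favors them, I'd credit their metastases to the invaders. Such cells can persist for months in an invasive line and then supply nearly every lesion.

So I'll look for a heritable marker first, trying DNA content and copy number. I'll measure the selected fraction in the injected batch, keep every tumor and involved node unfixed, and measure it again in each, excluding mouse nuclei. Only populations I recover get credit for spreading.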